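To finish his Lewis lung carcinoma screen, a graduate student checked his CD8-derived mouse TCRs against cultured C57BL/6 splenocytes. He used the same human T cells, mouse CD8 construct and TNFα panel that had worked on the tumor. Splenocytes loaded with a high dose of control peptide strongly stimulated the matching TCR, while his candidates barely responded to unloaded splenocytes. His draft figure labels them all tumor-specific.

The label is premature without CD107a. Self-reactive receptors can drive obvious degranulation against splenocytes while TNFα scarcely moves, probably because normal cells offer little antigen. His high-dose control cannot show that such weak stimulation is detectable, so he should titrate it. He should also rerun the candidates, adding CD107a antibody at mixing, adding monensin and brefeldin A at one hour, and reading both markers at five. CD107a reproducibly more than three negative-control standard deviations above background means self-reactivity, whatever TNFα shows. Only double negatives with working controls keep the label, provisionally.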